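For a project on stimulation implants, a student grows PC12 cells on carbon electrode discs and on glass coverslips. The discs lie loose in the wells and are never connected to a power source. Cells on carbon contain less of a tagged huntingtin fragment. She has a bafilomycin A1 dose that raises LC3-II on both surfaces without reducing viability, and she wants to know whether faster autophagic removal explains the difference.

The natural first move is to compare bafilomycin with vehicle on each surface. To see whether that is sound, consider what sets the amount of protein, P:

dP/dt = s − (a + k)P.

Here s is the synthesis rate, a is the rate constant for autophagic and other lysosomal removal, and k covers the remaining routes. A drug that blocks a fraction b of lysosomal removal replaces a with (1 − b)a. Treated and vehicle wells start at the same level, P₀, so after a short time t they differ by approximately baP₀t. Dividing by P₀t gives ba.

Comparing this quantity between conditions therefore reveals a change in a only if b is similar in both. Electrical stimulation puts that assumption in doubt, since it can remove much of the LC3-II accumulation that signals a block. The evidence for that is limited, but it justifies checking the drug under stimulation whenever pulses are applied. These discs are never powered, however, and the dose already works on both surfaces. The ordinary comparison applies.

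1. Prepare matched wells on carbon and glass, and harvest some from each surface to measure P₀.
2. Give the others bafilomycin or vehicle for the established exposure, and harvest them together.
3. Measure the fragment and LC3-II against a loading control, confirming the expected LC3-II rise.
4. For each surface, calculate (P with drug − P with vehicle)/(P₀t).
5. Repeat with independent cultures, and judge the difference between surfaces against replicate variation.

A larger value on carbon supports faster lysosomal removal, consistent with autophagy. Similar values, if measured precisely enough, point toward lower synthesis or another removal route. If the fragment barely accumulates on either surface, its turnover may be too slow to judge within this exposure.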